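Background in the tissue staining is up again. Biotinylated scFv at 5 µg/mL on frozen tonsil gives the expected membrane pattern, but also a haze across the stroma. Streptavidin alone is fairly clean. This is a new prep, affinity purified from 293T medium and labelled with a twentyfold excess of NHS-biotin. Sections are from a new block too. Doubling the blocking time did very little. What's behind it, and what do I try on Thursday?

My best bet is overlabelled or aggregated scFv. A twentyfold excess can make such a small protein sticky, which extra blocking rarely fixes. Next come biotinylated contaminants, especially serum proteins if the medium contained serum, and then the new block. The clean streptavidin control argues against endogenous biotin.

For Thursday, I would do the following:

1. Spin the prep at about 16,000 g for 10 minutes, then titrate it at 5, 2, 1 and 0.5 µg/mL. Dilution alone may clear the haze.
2. Stain both blocks with the old and new preps, if you still have them, and see whether the haze follows the prep or the tissue. If it follows the tissue, cut fresh sections and match the earlier drying and fixation.
3. Relabel some spare scFv at a three- to fivefold excess, quench and desalt, aiming for one or two biotins per molecule.
4. Run a gel and streptavidin blot beforehand. Bands near 66 or 50 kDa suggest albumin or IgG heavy chain, and call for further purification.
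5. Use 1% BSA in the diluent and three five-minute washes with 0.05% Tween 20.

If the haze persists, isolate the monomer on Superdex 75, or detect unlabelled scFv through its tag. Should that also stain stroma while an irrelevant scFv does not, you may be seeing real antigen.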